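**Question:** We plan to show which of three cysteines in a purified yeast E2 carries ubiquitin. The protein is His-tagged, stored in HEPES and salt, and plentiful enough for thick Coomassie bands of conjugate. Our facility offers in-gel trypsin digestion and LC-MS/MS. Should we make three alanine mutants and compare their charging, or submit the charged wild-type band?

**Answer:** The indirect route appeals mainly if you expect preparation to destroy the direct evidence. That expectation is often too gloomy, because a readout may depend on very little of the original specimen. Formalin kills coral algae, yet a dye reportedly still distinguishes those that were alive beforehand, for unexplained reasons.

Your readout needs just a fraction of one peptide to keep its diglycine. With mutants alone, you would learn which cysteine is necessary but miss seeing where ubiquitin sits.

Submit the band. Abundant thioester conjugate can yield identifiable cysteine diglycine even after boiling, electrophoresis and digestion, though evidence across enzymes is thin. Ask the facility to skip DTT and iodoacetamide and to allow +114.0429 Da on cysteine, serine, threonine and lysine. Send a known charged E2 and its active-site serine mutant to test survival, plus no-ATP controls. Heat and prolonged alkaline incubation can still remove ubiquitin, so use room-temperature SDS for any scarce preparation, and consider a short pH 5 digest with Arg-C Ultra and Lys-C if no site turns up.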